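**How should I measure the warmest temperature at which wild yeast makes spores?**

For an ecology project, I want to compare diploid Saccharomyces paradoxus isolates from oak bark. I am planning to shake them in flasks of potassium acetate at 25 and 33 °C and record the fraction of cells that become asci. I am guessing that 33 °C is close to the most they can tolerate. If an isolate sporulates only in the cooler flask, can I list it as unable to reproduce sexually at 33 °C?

You would need more than the flask result. In the laboratory strains *S. cerevisiae* SK1 and *S. uvarum* CBS7001, sporulation near the heat limit can all but vanish in liquid while remaining efficient on acetate plates. Culture format is the probable explanation, though the procedures also differ in pregrowth and handling. The effect is known for small, dense cultures of those strains, so for wild isolates in aerated flasks it is a reason to check.

Run your flask protocol beside the complete plate protocol at both 25 and 33 °C, with three replicates of each combination per isolate. Handle the plates as follows.

1. Make a medium of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
2. For every three plates, grow a 5 mL YPD culture overnight. The usual temperature is 30 °C, with 25 °C used for the cool-loving *S. uvarum*.
3. Centrifuge for two minutes at 2000 rpm, resuspend in 450 µL sterile water, and spread 150 µL per plate.
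4. Hold the plates at their test temperatures for ten days.
5. No more than three days later, scrape a quarter of each lawn into 1 mL water and count at least 200 cells twice.
6. Divide the number of asci by the combined number of asci and unsporulated cells. Apply identical counting rules to the flasks.

Note four-spored asci separately, as the total includes those with one or two spores. Since your interest is reproduction and heat can lower spore survival, also dissect about 24 tetrads per condition where available. That estimate will not cover incomplete asci.

Some isolates may fail both ways, just as many non-laboratory *S. cerevisiae* strains fail even on plates at 37 °C. Asci from either procedure, however, show that sporulation is possible. List an isolate as failing at 33 °C only when both procedures fail there and its 25 °C controls work.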